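Calcium imaging through a mouse's cleared skull is meant to report neural activity. Yet I read that running can brighten and then dim even a calcium-insensitive protein. Blood absorbs the light, and the brightening possibly comes from vessels narrowing.

Likewise, chemists follow the breakdown of S-nitrosoglutathione, a nitric oxide donor, by its falling absorbance. With a thiol and enough selenite, later products absorb there too, so a finished reaction looks stalled. Both measurements credit the target with another material's optical changes.

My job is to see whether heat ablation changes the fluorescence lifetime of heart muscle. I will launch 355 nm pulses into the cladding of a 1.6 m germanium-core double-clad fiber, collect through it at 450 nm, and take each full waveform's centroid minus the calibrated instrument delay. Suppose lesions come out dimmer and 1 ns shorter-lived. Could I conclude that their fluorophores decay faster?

My channel also has a second contributor that could pass for the target: the fiber, which fluoresces in the tissue's bands. Like blood, it lies in the light path. Like the reaction products, it has its own timing, although it comes early. Dimmer tissue gives it a larger share, and about six extra percentage points would produce my whole nanosecond. I could be mistaking dimness for faster decay.

What neither analogy could tell me is that the fiber emits mainly from its launch end, in one burst. Tissue light follows a round trip later, about 16 ns here. I will locate the burst in saline, open a gate in the valley before the tissue pulse, and keep five to seven lifetimes. I will compare lesions using only gated centroids, once saline reads flat within that window.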